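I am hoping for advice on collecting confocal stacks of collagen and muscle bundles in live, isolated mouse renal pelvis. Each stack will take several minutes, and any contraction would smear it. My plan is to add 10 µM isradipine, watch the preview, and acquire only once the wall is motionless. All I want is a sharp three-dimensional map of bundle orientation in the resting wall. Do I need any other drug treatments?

No, one drug will do, provided the preview shows a still wall. You would need more if you meant to argue that the stillness proved L-type channels drive the contractions. That inference is unsafe here, since nicardipine, another standard L-type blocker, barely affects contractions at the concentration at which isradipine weakens or stops them. Such a claim calls for concentration series with both drugs, TTA-A2 and vehicle. A map of bundle orientation is equally good whichever channel was blocked.

Mount the tissue without overstretching it, add the isradipine and allow about ten minutes. Then watch a recognisable landmark in a single plane for as long as a stack will take. Look at the wall directly, because isradipine sometimes only reduces contractions. Start acquiring when the landmark stays put, and revisit the first plane afterwards to check for displacement. Repeat any stack in which the tissue shifted.

In your methods, say that the tissue was immobilised with 10 µM isradipine. Keep the single treatment and collect your stacks.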